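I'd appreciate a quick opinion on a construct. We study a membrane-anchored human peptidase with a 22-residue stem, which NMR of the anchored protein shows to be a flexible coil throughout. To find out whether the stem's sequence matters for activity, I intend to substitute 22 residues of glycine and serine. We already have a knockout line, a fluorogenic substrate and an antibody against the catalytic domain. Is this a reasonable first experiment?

Go ahead with the 22-residue replacement. Keeping the residue count becomes misleading when the original stem is largely helical, because a flexible chain can then reach much farther than the segment it replaces and may lose activity through excess length. Your NMR data show that the stem is already a flexible coil. You are exchanging one coil for another with essentially the same maximum reach, so equal count is the appropriate length control.

Express the mutant and wild type side by side in the knockout line, with an empty vector for background. Measure substrate turnover and divide by the amount of enzyme on the blot, including any clipped species likely to keep a complete catalytic domain. Confirm by staining that the mutant arrives in the same compartment as wild type.

If activity is preserved, you can report that the native sequence is unnecessary for it at that expression level. If it drops, follow up on folding, delivery and the residues you removed. Any claim about lifetime or partner binding will need its own assay.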